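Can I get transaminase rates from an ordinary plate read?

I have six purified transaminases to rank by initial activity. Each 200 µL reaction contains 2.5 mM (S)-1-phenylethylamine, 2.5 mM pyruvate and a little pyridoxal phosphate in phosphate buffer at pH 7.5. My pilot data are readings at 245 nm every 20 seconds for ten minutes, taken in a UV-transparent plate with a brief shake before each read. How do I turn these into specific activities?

Use the initial slopes and keep reading the plate as you do now.

Transaminase plates need special handling when the donor is 2-(4-nitrophenyl)ethan-1-amine. That donor yields a red precipitate whose opaque suspension is only semi-quantitative, so one shakes the plate upside down to collect the solid on clear adhesive film, then reads it upright through the same film. Your donor is 1-phenylethylamine, which gives acetophenone. At these concentrations acetophenone stays dissolved, so there is nothing to collect and ordinary absorbance applies.

1. Run replicate wells for each enzyme at one temperature, along with controls lacking enzyme and controls lacking pyruvate.
2. Prepare acetophenone standards from 0 to about 0.1 mM in 200 µL of enzyme-free reaction mixture. Fit absorbance at 245 nm against concentration. Matching the volume takes care of the path length.
3. Check that the total absorbance stays within your reader's linear range, since protein and pyruvate also absorb here.
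4. Fit the early, straight part of each trace in absorbance units per minute, and subtract the slope of the enzyme-free control. The control without pyruvate should be nearly flat.
5. Divide the corrected slope by the calibration slope to obtain the rate in mM per minute.
6. Multiply by 0.2 mL to obtain µmol per minute, then divide by the milligrams of enzyme in the well to obtain U/mg.
7. Repeat with half as much enzyme and confirm that the rate halves. Dilute further if a trace bends almost immediately.

Acetophenone is somewhat volatile, so make the standards fresh and keep the runs short. Report the mean and spread for each enzyme, together with the temperature, pH and substrate concentrations. The resulting order describes initial activity, and it may differ from the order of yields after a long incubation.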